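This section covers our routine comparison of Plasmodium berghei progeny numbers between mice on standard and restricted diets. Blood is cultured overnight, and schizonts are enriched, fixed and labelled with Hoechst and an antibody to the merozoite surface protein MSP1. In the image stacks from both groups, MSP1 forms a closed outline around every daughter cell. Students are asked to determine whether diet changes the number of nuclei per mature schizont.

1. Count each Hoechst spot as one nucleus. The closed MSP1 outlines show that these schizonts have segmented, leaving one genome in each daughter nucleus. Separate Giemsa and Hoechst tallies are needed when parasites stall before segmentation, since several chromosome sets may then occupy an undivided nucleus. That concern does not apply to these cells.

2. Work through the whole stack, marking each spot once. A flat projection can hide one merozoite behind another and lower the count.

3. Score only intact schizonts in singly infected red cells. Burst cells may have lost daughters, while double infections combine the progeny of two parasites.

4. Code the files and score about 100 schizonts per mouse, using the same display settings throughout. Coding keeps your expectations about diet from influencing borderline calls.

5. Calculate a mean for each mouse and compare the diets using those means. The diet was given to the animal, so the animal is the replicate.

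6. Report the difference in nuclei per mature schizont with a confidence interval, so that readers can judge its size and precision.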